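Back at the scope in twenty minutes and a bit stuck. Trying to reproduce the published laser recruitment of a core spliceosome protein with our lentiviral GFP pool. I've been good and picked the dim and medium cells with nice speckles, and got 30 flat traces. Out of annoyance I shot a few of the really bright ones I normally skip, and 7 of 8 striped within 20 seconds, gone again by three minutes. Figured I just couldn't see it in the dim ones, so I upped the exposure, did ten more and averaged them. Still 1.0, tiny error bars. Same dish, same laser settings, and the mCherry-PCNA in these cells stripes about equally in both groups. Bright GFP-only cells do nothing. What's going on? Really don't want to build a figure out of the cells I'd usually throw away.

My best bet is that only free protein can stripe. In dim cells, most of the fusion is busy in spliceosomal complexes, while bright cells have a surplus. The timing suggests PAR binding. Your controls argue against detection limits, unequal damage and GFP itself, so I'd trust the flat traces.

For this session:

1. Put a dish into 50 µM DRB now, another into 100 nM spliceostatin A if you have it, and one into DMSO. Shoot dim cells after an hour, with the drugs present. Blocking transcription or splicing can release the protein, so a new stripe would support this explanation, though subunits differ.
2. Put a spare dish into 10 µM olaparib, and shoot its bright cells after 30 to 60 minutes. Losing the stripe would show PARP dependence.
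3. Meanwhile, shoot 20 to 30 untreated cells across the brightness range at one unsaturated exposure, and plot recruitment against starting intensity. A threshold would fit saturation of its partners.
4. FRAP undamaged nucleoplasm with the 488. A larger fast fraction in bright or DRB-treated cells than in untreated dim ones supports a free pool. If bright and dim match, consider whether overexpression is boosting PAR signalling.

Afterwards, stain untreated parental cells for the endogenous protein and a partner subunit, fixing about a minute after damage, since neither drugs nor overexpression show what normally happens. If they stripe, suspect your fusion and move the tag or knock it in. If they don't, the published result may depend on overexpression, so check how they expressed it and their laser dose. Either way, make the figure recruitment against expression, with every cell included.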